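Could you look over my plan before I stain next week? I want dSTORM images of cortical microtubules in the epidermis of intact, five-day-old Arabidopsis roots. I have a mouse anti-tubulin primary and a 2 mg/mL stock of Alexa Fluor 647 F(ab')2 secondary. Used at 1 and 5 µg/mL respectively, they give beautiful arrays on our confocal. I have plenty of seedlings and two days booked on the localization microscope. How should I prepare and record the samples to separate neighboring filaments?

Dilute your secondary to about 0.04 µg/mL, and leave the primary at 1 µg/mL. At 5 µg/mL, you may reconstruct no recognizable filaments, however good the confocal image looks. The cell wall restricts TIRF, so you must illuminate deeper, exciting out-of-focus dye on top of autofluorescence. Some dyes are always on, so heavily labeled bundles also produce overlapping blinks that defeat single-emitter fitting.

1. Fix the roots, digest the walls lightly, and quench autofluorescence with 1 mg/mL sodium borohydride for 20 minutes.

2. Apply the primary, wash, and divide the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. This series matters most. For your stock, 0.04 µg/mL is 1:50,000. Incubate for three hours at 37°C, wash and postfix.

3. Mount in switching buffer with beads for drift correction. Illuminate just below the critical angle and record 20,000-30,000 frames at about 20 Hz, with blinks lasting two to three frames.

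4. Estimate each condition's precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Keep the second term, which can dominate in tissue.

5. Choose the concentration with the smallest σ that preserves continuous filaments, probably 0.04-0.1 µg/mL. Haze and overlapping blinks call for further dilution. Isolated blinks along broken filaments suggest too little label or structural damage.

6. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both can approach 40 nm. Expect single microtubules to look 50-60 nm wide and neighbors about 70 nm apart to separate.

Evidence for these concentrations is limited, and results differ between labs. Let your own series decide, and repeat it whenever you change conjugate, target or tissue.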